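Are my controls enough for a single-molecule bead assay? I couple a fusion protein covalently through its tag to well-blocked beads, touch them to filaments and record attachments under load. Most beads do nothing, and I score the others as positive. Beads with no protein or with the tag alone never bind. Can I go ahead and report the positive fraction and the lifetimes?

You need one more control: omit the coupling ligand, add the full fusion protein, and process the beads identically. Such beads can bind once and never again, probably because load tears adsorbed protein off the blocking layer. Neither of your controls contains the binding domain, so neither reveals this.

Require at least two separate loaded events before scoring a bead positive or using its lifetimes, keeping one-time binders in the total tested. If ligand-free beads pass, improve washing or raise the cutoff. This works only if your protein survives pulling and rebinds within your observation time.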